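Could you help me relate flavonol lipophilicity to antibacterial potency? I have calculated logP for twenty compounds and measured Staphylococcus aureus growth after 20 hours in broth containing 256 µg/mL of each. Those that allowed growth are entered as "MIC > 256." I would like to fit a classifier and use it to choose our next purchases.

A model fitted now could learn that your most potent compounds are inactive. Certain flavonols stop S. aureus at a modest dose yet allow growth just one or two doublings higher. Others, such as myricetin, can keep working at high doses, so your assay would favor them. Growth at 256 alone cannot support "MIC > 256."

Rebuild the labels first.

1. Change those entries to "MIC not determined."
2. Retest all twenty at 8, 16, 32, 64, 128, 256 and 512 µg/mL, with equal solvent and matching cell-free blanks. Examining every concentration is the essential step.
3. Follow up any compound that halves blank-corrected growth anywhere. Avoid averaging doses or forcing a sigmoid.
4. Find the lowest concentration that reproducibly prevents growth, diluting further if the bottom well is inhibited. Record growth above it in a separate column.
5. Assign "MIC > 512" only where the whole series grows, and then fit your model.

Don't fill gaps with published MICs. They vary between laboratories, and reversal has limited documentation. Verify yours with repeat 24-hour growth curves, read hourly.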